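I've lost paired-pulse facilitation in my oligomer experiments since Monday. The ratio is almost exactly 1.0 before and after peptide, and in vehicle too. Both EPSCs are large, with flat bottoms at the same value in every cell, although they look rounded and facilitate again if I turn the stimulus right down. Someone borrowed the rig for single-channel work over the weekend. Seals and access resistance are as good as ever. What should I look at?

Look at the amplifier gain, because your EPSCs are almost certainly being clipped. Single-channel work uses much higher gain, and if it was left that way, both responses hit the limit of the amplifier or digitizer. That gives identical flat bottoms and a ratio of 1.0, while small responses stay in range and still facilitate.

Check these in order.

1. Return the output gain to the value in a file from last week, usually stored in the header. With a 10 V limit, a total gain of 100 mV/pA clips at only 100 pA, whereas 2 to 5 mV/pA leaves room for 5 to 2 nA.

2. Check the headstage range. Single-channel recording typically uses a 50 GΩ feedback resistor or capacitive patch mode, which can limit you to about 200 pA. Switch back to the whole-cell setting, usually 500 MΩ, since lowering the output gain cannot undo headstage saturation.

3. If it still clips, look for a narrowed digitizer input range or an extra amplifier or filter in the signal path. Confirm that the software scale factor or telegraph matches the amplifier.

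Then connect the model cell in bath position. A 10 mV step across 10 MΩ should give 1 nA, and a 20 mV step should double it. If the current plateaus early, reload your old configuration and run the amplifier output straight into the digitizer. In a real cell, you should see rounded peaks and facilitation at your usual stimulus, with the second EPSC using no more than about half the range. Check the filter and sampling rate too, as they were probably changed.

Exclude the clipped amplitudes and ratios recorded since Monday, because the peaks cannot be recovered and any peptide effect would have been hidden. Access resistance estimated from clipped capacitive transients is also unreliable, so recheck those values before keeping any small responses. Once it's fixed, save your settings as a named configuration and load it each morning.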